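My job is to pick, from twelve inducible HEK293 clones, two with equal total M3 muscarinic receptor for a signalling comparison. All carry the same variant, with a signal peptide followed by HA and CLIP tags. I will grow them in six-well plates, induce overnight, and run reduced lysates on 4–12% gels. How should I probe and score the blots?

I need a total, but the protein passes through several states, and any antibody inspects just one small patch of it. If that patch isn't recognisable in every state, part of the population goes uncounted. I remember that certain amyloid dyes leave the plaque cores of one inherited prion disease dark, possibly because of their fold, while lighting up the rims. There is plenty of signal, and the main deposit is missing.

Anti-HA would be my dye, and mature receptor my dark core. On this construct it can show the minor immature band and miss the dominant N-glycosylated one, despite denaturation. The reason isn't known. I could end up pairing clones with similar precursor pools and very different totals.

So I'll probe with an anti-SNAP antiserum that also binds CLIP. Parental lysate will expose nonspecific bands. One culture will get about 6 µM tunicamycin throughout induction, which should swap the mature band near 110 kDa for a faster one. Then I'll match clones on mature plus immature signal, corrected for background and loading.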